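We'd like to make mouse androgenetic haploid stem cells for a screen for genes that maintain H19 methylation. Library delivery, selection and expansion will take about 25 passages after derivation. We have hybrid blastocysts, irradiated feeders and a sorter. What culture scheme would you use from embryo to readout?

Your screen needs an inherited mark to stay put for a long time unless you disturb it. Yet conditions that favour establishing cells can gradually strip such marks, imitating the effect being sought.

These lines establish well in serum with Src and GSK3 inhibitors (a2i), but left there they lose H19 and IG-region methylation, probably through serum exposure. Cells with irrelevant mutations would then score as hits.

Supply a2i (1.5 µM CGP77675, 3 µM CHIR99021), 1,000 U/mL LIF and feeders at every stage, and vary the serum. Start the blastocysts in DMEM with 15% serum, since serum-free outgrowths fail when passaged. One or two passages later, go over to serum-free N2B27 and stay there for the entire screen. Confirm methylation at both regions by bisulfite sequencing before adding the library, and in control cells at the end.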